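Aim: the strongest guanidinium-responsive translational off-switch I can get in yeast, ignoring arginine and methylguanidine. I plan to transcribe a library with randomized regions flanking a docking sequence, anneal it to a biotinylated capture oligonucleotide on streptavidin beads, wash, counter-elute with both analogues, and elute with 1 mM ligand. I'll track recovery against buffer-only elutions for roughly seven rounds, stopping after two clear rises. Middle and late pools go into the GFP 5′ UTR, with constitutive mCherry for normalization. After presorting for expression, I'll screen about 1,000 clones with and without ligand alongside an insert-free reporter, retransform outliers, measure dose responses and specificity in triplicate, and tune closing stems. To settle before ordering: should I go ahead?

Guanidinium is a very small target, so I want to check both that RNA can recognize it and that binding will do enough work in a cell. Natural guanidine riboswitches settle the first point. Nonspecific elution seems a minor worry, since 1 mM is far below denaturing concentrations, and buffer-only elutions track spontaneous release.

In yeast, millimolar guanidinium can inhibit Hsp104 and disturb physiology, but mCherry and the insert-free reporter should expose general expression effects. Presorting removes most inserts that silence GFP through upstream start codons or excessive structure, and retransformation removes host mutations. Methylguanidine counter-elution may discard many good binders, but that is the price of the specificity you want.

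The harder possibility is that recovery rises, every control behaves, and the best clone still barely represses. Elution rewards any binding that displaces the capture oligonucleotide, whereas repression needs a bound fold that resists a scanning ribosome. Holding the ligand at 1 mM puts little pressure on affinity, and such a small ion offers few stabilizing contacts. Even natural guanidine aptamers generally bind in roughly the tens to hundreds of micromolar range. Screening in cells and tuning stems help, but only if a suitable core is among the thousand clones.

Those natural aptamers also suggest a remedy. They already fold around guanidinium and reject arginine, and their elaborate pockets would be rare in a random library. Their methylguanidine discrimination varies, and they may not obstruct yeast ribosomes well, so I would not abandon selection. Without them, though, nothing tells you whether your winner is weaker than something readily available.

I would go ahead with one change: order a small panel of natural guanidine aptamers, with varied closing stems and upstream AUGs removed where the fold permits, and put it through the same yeast screen and specificity tests. I am moderately confident that this improves your odds, although modest repression remains a real risk by either route.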